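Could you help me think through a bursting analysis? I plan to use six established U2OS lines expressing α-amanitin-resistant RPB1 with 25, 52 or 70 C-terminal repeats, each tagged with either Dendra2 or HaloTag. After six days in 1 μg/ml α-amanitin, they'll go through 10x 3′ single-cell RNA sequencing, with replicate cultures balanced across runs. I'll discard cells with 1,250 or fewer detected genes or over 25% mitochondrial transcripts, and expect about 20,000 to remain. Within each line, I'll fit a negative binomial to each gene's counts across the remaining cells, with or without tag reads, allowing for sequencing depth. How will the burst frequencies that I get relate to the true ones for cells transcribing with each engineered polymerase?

They should be reasonable estimates for cells using each engineered polymerase, in the usual units of bursts per mRNA lifetime, and keeping cells without tag reads won't appreciably distort them.

Could those cells lack the construct, though? They would have to be living on endogenous RPB1, which α-amanitin blocks and sends for degradation. Six days at 1 μg/ml is many lifetimes of a typical mRNA, so such cells should have died or lost most of their transcripts, and your gene-count and mitochondrial filters would remove the remnants. Meanwhile, 10x captures only a fraction of transcripts and reads mainly their 3′ ends, so missing the tag in an expressing cell is entirely expected. Requiring tag reads would just shrink the sample and favour deeply sequenced cells.

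Incomplete capture mainly scales down the apparent burst size, leaving the negative binomial's shape parameter, your frequency estimate, largely intact. As with any such fit, residual cell-to-cell variation pulls absolute values somewhat low, so comparing the same well-expressed gene across lines is the strongest use. I'd fit all the cells that pass your filters.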